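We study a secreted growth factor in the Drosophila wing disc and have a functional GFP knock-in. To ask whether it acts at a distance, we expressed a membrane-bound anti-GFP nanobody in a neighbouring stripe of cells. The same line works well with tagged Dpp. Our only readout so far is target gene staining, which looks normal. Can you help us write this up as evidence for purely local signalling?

Hold that conclusion until you have imaged the ligand. Success with Dpp and a compatible tag do not guarantee capture of another protein. Look for GFP accumulating on the stripe, against discs lacking the trap. If none appears, express your factor's own binding receptor isoform there, checking that it does not disturb those cells. Confirm accumulation again, then measure ligand in target cells at matched stages and distances from the source. This alternative works for worm EGL-17 but displaces only about half its target cells, so test it directly in flies.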